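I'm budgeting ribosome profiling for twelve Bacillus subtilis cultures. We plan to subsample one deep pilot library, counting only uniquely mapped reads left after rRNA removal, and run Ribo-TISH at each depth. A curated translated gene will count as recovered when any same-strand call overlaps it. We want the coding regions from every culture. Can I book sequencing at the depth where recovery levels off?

The usual concern would be rRNA exaggerating your useful depth, but you exclude those reads before counting. I'm more interested in how little a call must do to earn full credit. When a partial answer scores as well as a complete one, a curve flattens once most targets have been touched, however little of each has been obtained.

Here the partial answers come from Ribo-TISH, which in bacteria mostly reports short fragments nested inside genes. Your plateau could overstate recovery by about tenfold, and you would pay for twelve libraries expecting coding regions that the pipeline doesn't deliver. More reads wouldn't necessarily cure that.

Rescore before booking. Matching stop codons won't help, since even a tiny in-frame fragment ends where its gene does. Require one prediction and the gene each to cover 70% of the other, using coding-region coordinates:

`bedtools intersect -u -s -f 0.7 -r -a labels.bed -b calls.bed`

Draw curves at 0.01 and 0.9 too. If the loose curve lies far above the others, look for fragments in a genome browser and try DeepRibo or REPARATION. Choose your depth from the 70% curve of a caller that reaches useful recovery.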